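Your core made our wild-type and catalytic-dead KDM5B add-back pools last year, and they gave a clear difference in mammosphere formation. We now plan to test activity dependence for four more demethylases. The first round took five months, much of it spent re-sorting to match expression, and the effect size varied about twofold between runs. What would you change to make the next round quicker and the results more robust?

I'd replace repeated sorting with single-copy integration at a landing pad, so wild-type and dead constructs are transcribed alike. Building the parent takes two to three months, but subsequent pools take weeks. If time is tighter, use lentivirus at an MOI below 0.3 with a 2A-linked fluorophore, and sort once through identical gates.

- Test all four knockouts first, and make add-backs only where there is a sphere phenotype.
- Order guide-resistant constructs together, including an empty vector.
- Add a catalytic-domain deletion or selective inhibitor, for KDM5B too, since even well-expressed dead mutants may fail through altered partner binding. Rescue by any verified inactive variant argues that catalysis is dispensable.
- Check protein levels and the histone mark, since mutants may be unstable.
- Make three independent pools per construct and freeze them early.

The twofold variation probably comes from the sphere assay. Plate equal numbers of viable single cells in methylcellulose, use one supplement lot, automate counting, and compare constructs within each run.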